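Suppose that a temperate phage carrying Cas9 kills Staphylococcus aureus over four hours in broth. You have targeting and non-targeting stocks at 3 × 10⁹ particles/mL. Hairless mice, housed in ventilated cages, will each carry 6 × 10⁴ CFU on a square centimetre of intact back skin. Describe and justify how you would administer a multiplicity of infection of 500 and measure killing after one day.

Model answer. The target cells have to assemble the agent that kills them, and must do so on a surface open to the air. Biosynthesis needs water, so successful delivery may achieve little if the recipients dry soon afterwards.

Here the products are Cas9 and its guide RNA, and the process takes four hours under favourable conditions. A little buffer keeps skin wet for only about 15 minutes. It can yield no measurable killing at this multiplicity, probably through suppressed expression, making an active phage seem useless. Waiting for adsorption may therefore be insufficient.

The phage should be given in a moisture-holding hydrogel that is sterile, free of antimicrobials and harmless to both phage and bacteria. Each site needs 3 × 10⁷ particles, or 10 µL of stock, freshly mixed into about 40 µL of gel. Dispense this onto the anesthetized mouse with a positive-displacement pipette, cover the patch and leave it wet, having checked in a pilot that it stays so for four hours. Include phage-free gel. Killing is mean log₁₀ CFU with non-targeting phage minus that with targeting phage, both in gel.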